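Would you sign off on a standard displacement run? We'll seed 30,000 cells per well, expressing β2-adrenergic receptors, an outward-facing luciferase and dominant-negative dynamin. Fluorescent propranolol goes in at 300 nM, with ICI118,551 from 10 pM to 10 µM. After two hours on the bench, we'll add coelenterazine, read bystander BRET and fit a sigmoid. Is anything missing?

I paused at the long drug exposure in cells that are still supplying the material you detect. If a compound changes that supply, the signal shifts whether or not the process under study does. The nuclear import inhibitor importazole illustrates this. It can deplete the transfected protein used to track import, possibly by hampering plasmid expression, so the transport defect looks worse than it is.

For you, the material is receptor at the plasma membrane. More of it means more tracer near the luciferase, even at unchanged occupancy. Under your conditions, low ICI118,551 concentrations consistently produce a hump before displacement takes over. Newly surfaced receptors are a plausible explanation, though an untested one. Either way, a sigmoid would misdescribe the data and give an unreliable IC50.

What's missing is cold, because dominant-negative dynamin alone doesn't make a bench incubation safe for this pair. Keep your concentrations, but hold the plate on ice for the two hours and read before it has had long to warm. After subtracting tracer-free wells, set tracer alone to 100% and examine the lowest doses. Don't delete high points or conceal them by fixing the top plateau. Fit once you see a monotonic fall.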